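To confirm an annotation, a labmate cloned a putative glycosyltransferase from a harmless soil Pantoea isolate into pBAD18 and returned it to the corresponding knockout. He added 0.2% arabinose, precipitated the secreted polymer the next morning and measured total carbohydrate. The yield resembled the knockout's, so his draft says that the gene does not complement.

Low yields like this can arise from either missing activity or excess enzyme, so his conclusion is premature. Uninduced pBAD18 may already express enough. He should grow knockout and wild type, each with gene or empty vector, in glucose-free medium with and without 0.2% arabinose, then compare polymer per cell at matched growth phase. Repeatable recovery without inducer establishes complementation. If the induced gene reduces wild-type yield or growth against empty vector, his original failure is uninformative. Evidence for this effect is narrow, and these controls will show whether it applies.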